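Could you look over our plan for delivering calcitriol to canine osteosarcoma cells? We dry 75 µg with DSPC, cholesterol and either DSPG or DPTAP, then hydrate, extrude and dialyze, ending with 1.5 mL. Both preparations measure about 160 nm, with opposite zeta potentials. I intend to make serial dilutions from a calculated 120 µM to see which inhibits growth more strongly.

Your stocks are probably nearer 2.4 µM, because DSPC with cholesterol keeps only about 2% of the calcitriol through extrusion and dialysis, with either charge. Remake both with unsaturated DOPC, which should keep about 60% and give roughly 70 µM. Size and zeta potential will hardly shift, so they cannot tell you whether it worked. These estimates rest on little data, so measure calcitriol by reversed-phase HPLC before extrusion and after dialysis, correcting for volume. Start each dilution series from that batch's measured final concentration.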